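Two arginines are routinely changed together to stop the protein TKS5 binding lipids. The mutant no longer reaches its usual membrane compartments, so lipids get the credit. But one arginine really supports association with another protein, and that matters far more. Whenever one region does two jobs, damaging it can make either seem more important than it is.

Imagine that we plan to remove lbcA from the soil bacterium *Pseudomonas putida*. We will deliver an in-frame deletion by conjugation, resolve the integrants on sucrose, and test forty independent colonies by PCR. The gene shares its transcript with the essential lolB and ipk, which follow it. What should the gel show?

This region, too, may have two jobs: encoding LbcA, our equivalent of lipid binding, and helping to express its neighbours, the overlooked contact. Losing the second could kill every mutant. You might see forty wild-type bands and wrongly pronounce LbcA indispensable.

So don't trust the frame alone. In *P. aeruginosa*, this deletion fails, but a gentamicin cassette can replace the gene if, and only if, it follows the operon's direction. That evidence is narrow, and both promoter rescue and transfer to *P. putida* are inferences. Test them by starting with co-oriented aacC1, carrying its promoter and no terminator. Spare lolB's translation signals, counterselect with gentamicin, and retain the cassette. Then confirm that vector and target are gone, and measure the downstream transcripts.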